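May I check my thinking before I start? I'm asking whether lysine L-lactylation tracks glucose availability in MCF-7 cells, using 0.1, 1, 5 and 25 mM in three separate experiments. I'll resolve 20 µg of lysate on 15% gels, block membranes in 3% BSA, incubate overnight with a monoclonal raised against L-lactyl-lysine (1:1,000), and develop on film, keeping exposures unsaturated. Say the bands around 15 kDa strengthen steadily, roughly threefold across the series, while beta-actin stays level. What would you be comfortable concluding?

Let's draw the chain first: more glucose supports more glycolysis, which supplies L-lactate for lysine lactylation. Bands near 15 kDa fit core histones, and our series runs from glucose starvation to abundance, so a threefold rise is reasonable.

If our conclusion proved wrong despite level actin, where would we look? One place is antibody recognition. Glycolysis also generates methylglyoxal, which gives rise to the isomers carboxyethyl-lysine and, through lactoylglutathione, D-lactyl-lysine. Both could rise with glucose. But antibodies commonly discriminate well between stereoisomers, and carboxyethyl-lysine differs in charge and linkage. With an illustrative fiftyfold preference, a rival would need to be about fifty times as abundant to match the intended signal. Only a small fraction of glycolytic flux becomes methylglyoxal, and these cells have glyoxalases to clear it, so that is unlikely. Competition with the three modified peptides would check this if isomer identity became the central claim.

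Further back, actin cannot report how well we extracted histones. However, recovery would have to climb threefold in step with glucose across three experiments. With identical lysis that is improbable, and a total H3 blot would supply the better denominator.

We can comfortably conclude that L-lactylation of histone-sized proteins, very probably histones, increases with glucose availability in MCF-7 cells. The roughly threefold figure describes a semiquantitative film signal. It fits increased glycolytic lactate supply, although this experiment alone does not establish that mechanism or identify the modified sites.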